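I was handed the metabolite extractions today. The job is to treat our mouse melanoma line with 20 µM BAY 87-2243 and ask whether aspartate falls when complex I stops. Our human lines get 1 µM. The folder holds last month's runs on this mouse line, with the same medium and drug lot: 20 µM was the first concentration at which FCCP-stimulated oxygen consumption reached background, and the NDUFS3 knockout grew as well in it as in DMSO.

Do I need to revisit the concentration? I would if it had been borrowed from another model, since a dose that shuts down one line can leave another respiring. But this one comes from these very cells under my conditions, and it is the lowest that removed their uncoupled respiration. The unaffected knockout also answers any worry about it being twenty times the human dose. I will use 20 µM as written, run matched DMSO wells, extract both groups together, and compare aspartate normalized to cell number.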